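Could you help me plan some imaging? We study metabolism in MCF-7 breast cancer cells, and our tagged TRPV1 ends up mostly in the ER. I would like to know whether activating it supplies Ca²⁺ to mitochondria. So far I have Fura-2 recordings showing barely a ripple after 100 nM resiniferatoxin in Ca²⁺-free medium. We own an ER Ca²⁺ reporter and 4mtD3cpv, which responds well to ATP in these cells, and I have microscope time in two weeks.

Use that time to obtain mito-R-GECO1. Any release may be a trickle working against SERCA, too small for Fura-2 or 4mtD3cpv however good your ATP responses look. The extra sensitivity is worth losing the ratio.

First, establish release with your ER reporter, stepping resiniferatoxin up to 10 µM. Channels in the ER may need about a hundred times your present dose.

Next, image mito-R-GECO1 48 hours after transfection, at room temperature in Ca²⁺-free buffer containing 1 mM EGTA. Sample every 5 seconds, add agonist on the stage after a baseline, and continue for several minutes. Timing matters because an initial increase can reverse into a decrease within 30 minutes. Apply 1 µM ionomycin last to test the sensor and stores.

Score cells individually as (F − F₀)/F₀, using background-subtracted values and the baseline for F₀, against vehicle recorded on the same schedule.

I am extrapolating from limited work in H9c2 cells. Before believing a rise, check that 10 µM 5′-iodoresiniferatoxin suppresses it, test that antagonist alone, and rule out matrix alkalinization with a pH probe.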